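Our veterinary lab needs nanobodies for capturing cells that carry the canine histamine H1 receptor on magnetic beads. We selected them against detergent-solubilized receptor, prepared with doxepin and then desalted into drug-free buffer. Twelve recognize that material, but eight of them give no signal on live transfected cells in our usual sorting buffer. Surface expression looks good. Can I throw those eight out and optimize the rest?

Keep them for one more plate. Despite the desalting, you may have selected nanobodies that recognize the outer face only when a drug is bound, and your buffer supplies none. Compare all twelve in vehicle, doxepin, histamine, and two unrelated antihistamines. Doxepin matters most, so use that exact compound. Preload the cells and keep each ligand saturating through every wash and the measurement, typically at 5 µM, with much more for weakly binding histamine. Rescued clones may capture cells in drug-supplemented buffer. Try the others on permeabilized cells before discarding them.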